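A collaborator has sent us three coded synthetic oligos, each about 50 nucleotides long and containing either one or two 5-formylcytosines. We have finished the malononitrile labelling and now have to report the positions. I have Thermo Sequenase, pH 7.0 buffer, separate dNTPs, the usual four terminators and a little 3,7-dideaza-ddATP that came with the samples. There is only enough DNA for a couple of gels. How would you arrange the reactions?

Your chance of seeing a second site depends on getting past the first, so settle the dNTP balance before anything else. Although the adduct is scored as T in conversion sequencing, inserting A opposite it stalls this enzyme at pH 7.0. G is also accepted and gives cleaner passage. Use only 37.5 µM dATP, with 150 µM dGTP and 75 µM each of the pyrimidine dNTPs.

Prepare six 10 µL tubes per oligo, each with 4 pmol template, 3 pmol primer and 2 U enzyme. Leave one free of terminator. To the others add, singly, ddATP at 1.125 µM, ddGTP at 4.5 µM, ddCTP at 2.25 µM, ddTTP at 3 µM and the dideaza compound at 112.5 µM. Hold them at 60 °C for two hours.

Report positions where the dideaza band clearly outweighs any pause in the terminator-free lane. The ordinary ladders alone could mislabel these as C. Keep the pH at 7.0 so that the analogue stays protonated and selective, and use less if it also marks template T.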